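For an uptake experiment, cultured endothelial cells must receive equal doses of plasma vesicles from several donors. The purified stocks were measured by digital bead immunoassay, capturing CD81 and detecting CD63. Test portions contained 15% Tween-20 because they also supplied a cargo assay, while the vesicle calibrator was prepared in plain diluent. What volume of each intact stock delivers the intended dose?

The dosing volume is V = D/C, for dose D and stock concentration C, so any concentration error carries into the dose.

An intact calibrator gives a blank-subtracted signal S = kC. A detergent-treated sample gives S = gkC, where the gain g can approach three, probably because one vesicle yields several fragments bearing both markers. Reading that sample against the intact curve returns gC. The cells would then receive D/g, perhaps only a third of the intended amount.

The gain cancels only if calibrator and samples share it. Remeasure both without added Tween-20, or treat both identically and use detergent-matched blanks. Correct for dilution, then calculate V. Do not simply divide the old concentrations by three, because that figure has thin support and may vary between preparations.

Since g can exceed one, Tween-20 cannot supply the negative control either. Sonicate a cooled, detergent-free aliquot for about 20 minutes, and use a time course to check that (treated − blank)/(untreated − blank) levels off near zero.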